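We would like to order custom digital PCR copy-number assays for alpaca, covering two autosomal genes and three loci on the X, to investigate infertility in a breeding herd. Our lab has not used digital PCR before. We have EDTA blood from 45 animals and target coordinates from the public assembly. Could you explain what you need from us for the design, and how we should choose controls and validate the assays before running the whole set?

For the design, please send the assembly accession and version, the coordinates with about 200 bp of flanking sequence, and any known variants. We also need your instrument and its colour channels, each animal's sex and fertility history, and the abnormalities you suspect. Tell us whether the autosomal genes are references or candidates, because candidates would need separate, stable two-copy references.

Aim for probe assays with amplicons of 70 to 120 bp in unique sequence. The X loci should be well spaced and outside the pseudoautosomal region, where males also carry two copies. If alpaca DNA reads from both sexes are available, check before ordering that females have twice the normalised male depth around each X target. Pseudoautosomal boundaries differ between species, and an assembly from a male can have Y sequence labelled as X. We'd add a Y assay such as SRY, since X counts alone cannot distinguish XO from XY, or XX from XXY.

For controls, use two or three proven fertile animals of each sex, ideally with one of each karyotyped. Males should give one X copy and females two. Replace any X target that gives two copies in both sexes (probably pseudoautosomal or autosomal) or amplifies only in males (probably Y). Include one control of each sex and a no-template control in every run.

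Extract all samples by the same method and quantify by fluorometry. Start with 20 to 40 ng per reaction, 900 nM primers and 250 nM probe, adjusting to your platform's guidance, and use a restriction enzyme that cuts outside all the amplicons. Test annealing from 56 to 62 °C for the cleanest separation of positive and negative partitions, then confirm that multiplexed and single assays agree.

Before running the herd, test the controls in triplicate on two days. Look for at least 10,000 accepted partitions where the platform allows, copy numbers within about 10% of expectation, and a ratio near one between references. Mixing 10%, 25% and 50% male DNA into female DNA will show what level of mosaicism you can detect.

Run the 45 in duplicate and repeat abnormal results from a fresh extraction. Check intermediate values in hair roots or skin, because a twin pregnancy can leave blood chimeric. Karyotyping confirms aneuploidy and can reveal balanced rearrangements that digital PCR misses, but needs fresh heparin blood.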